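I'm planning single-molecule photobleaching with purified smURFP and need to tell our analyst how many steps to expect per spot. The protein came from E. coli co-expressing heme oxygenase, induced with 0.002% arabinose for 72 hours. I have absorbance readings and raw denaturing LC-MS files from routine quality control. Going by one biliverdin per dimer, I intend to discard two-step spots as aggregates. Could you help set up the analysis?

Keep those spots, because a dimer can carry two biliverdins. Gentle induction like yours tends to fill most chains, whereas tenfold more arabinose leaves most empty. That expectation is thinly documented, so start with your own files.

Deconvolute across the elution of both apo and holo (+583 Da) chains. Taking their ionization as similar, compute f = holo/(apo + holo). Anything above 0.5 implies doubly loaded dimers. If sites fill independently, f/(2 − f) of pigmented dimers carry two chromophores and could bleach in two steps. Your filter might therefore reject most good molecules.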